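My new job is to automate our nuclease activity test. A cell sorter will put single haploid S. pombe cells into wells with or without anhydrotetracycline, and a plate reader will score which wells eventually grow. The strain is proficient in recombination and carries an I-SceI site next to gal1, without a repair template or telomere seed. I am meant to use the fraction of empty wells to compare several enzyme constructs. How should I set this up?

An empty well measures the same thing as a missing colony, so I need the break to be lethal. Next to gal1 it hardly ever is. The site is about 50 kb from an end the cell can spare, and nearly all cells recover from efficient cutting, even in unique sequence with no donor. They come through lacking about 20 kb on the inward side, with a DUF999 repeat joined to another copy. That recombination is probably why they live. My wells would fill whether a construct worked or not, and sorting more cells would not help.

The change that matters most is the target, so these are my steps.

1. I will put the site in the lys1 5′ UTR, 10 kb from the chromosome I centromere, where cutting is known to reduce colony formation greatly.
2. I will include a known active I-SceI, a strain without enzyme, and a strain without the site.
3. I will sort uninduced cells into medium with or without 9 μM anhydrotetracycline and wait long enough for slow wells to grow.
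4. I will calculate survival as the fraction of induced wells that grow divided by the fraction of uninduced wells that grow. On plates, roughly a quarter of cells can survive at lys1, so I will not demand a completely empty plate.
5. I will measure early cutting in parallel cultures by qPCR across the site, normalized to an uncut locus, and calibrate well survival against it before ranking anything. If I see little cutting, I will check induction and repeat, since rejoined sites look intact.

If I am required to keep gal1, I will place hph+ immediately distal to the cut, induce without selection, and replica-plate the resulting clones onto 100 μg/ml hygromycin beside a no-enzyme control. I would calibrate that marker loss against a Southern blot. The marker must be close, because one beyond the distal repeat could be retained.

My first task is to build the lys1 strain, and I will program the sorter after that.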